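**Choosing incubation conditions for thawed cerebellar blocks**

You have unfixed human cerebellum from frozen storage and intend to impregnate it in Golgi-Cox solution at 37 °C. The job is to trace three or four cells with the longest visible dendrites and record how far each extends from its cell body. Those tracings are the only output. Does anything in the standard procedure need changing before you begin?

**When a change is needed.** Warm incubation causes trouble when this kind of tissue is used to count neurons or spines. Over a month, room temperature brings out roughly a quarter of the cells seen after impregnation on ice, and 37 °C leaves spines almost unstained. Counting projects therefore call for 30 days in an ice-water bath.

**What applies here.** You are following a few cells to their farthest visible tips. Nothing in that measurement depends on how many of their neighbours stain or on whether spines show, so the low yield cannot distort a count. Warmth actually favours your purpose. The maximum visible reach after cold impregnation is about 30% shorter than at 37 °C, so chilling the jar would cost you the very feature you want to record.

**Action.** Keep the jar dark, treat the mercury and chromium solution as toxic, and change it on your normal schedule. Incubate at 37 °C as planned, then choose the longest well-filled dendrites and trace them.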